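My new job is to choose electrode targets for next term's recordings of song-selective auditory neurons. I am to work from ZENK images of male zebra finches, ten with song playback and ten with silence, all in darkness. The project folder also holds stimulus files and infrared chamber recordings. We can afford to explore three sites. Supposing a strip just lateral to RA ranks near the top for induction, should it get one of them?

Ordinarily I would rank sites by song minus silence, but that could send our electrodes into movement areas. Birds can hop in response to song with the lights off, and hopping alone induces ZENK lateral to RA and beside other song nuclei.

So I need the videos before I open the images. I'll score wakefulness and movement in all twenty birds, using one stillness cutoff for both groups. I have to choose it myself, since none is established. Then I'll rank sites by the mean of awake, still listeners minus the mean of still controls. Movers get their own table. If too few still birds remain, I'll ask for more, bearing in mind that they may be the less responsive ones.

Could I just strike every movement area off the list? That would lose parts of the posterior lateral nidopallium and neighboring ventral mesopallium that also respond to sound.

The strip stays a candidate only if its increase holds in still birds. Otherwise it waits for a movement-only group, and I pick the best three sites that pass.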